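Can identical handling make a comparison unfair? Lung cells taken from tissue need supporting fibroblasts in culture, but those same helpers make stem-cell-derived lung cells lose their identity markers. Grow both with fibroblasts, and the derived cells seem a poorer copy than they are. A preparation that suits one candidate can alter another before measurement begins, and repetition only reproduces the distortion.

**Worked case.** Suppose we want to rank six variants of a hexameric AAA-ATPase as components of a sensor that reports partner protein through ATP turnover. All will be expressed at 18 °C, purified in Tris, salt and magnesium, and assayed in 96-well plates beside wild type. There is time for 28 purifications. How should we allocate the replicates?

Four repeats per protein seems natural, but all would share one history. Here the absence of nucleotide corresponds to the fibroblasts: variants respond to it differently, so a useful sensor component could look unresponsive four times and be discarded. The cell biologist knows which culture each population needs. We cannot tell beforehand, since ADP restores responsiveness in some variants, exposes high background in others, and can reduce wild-type binding.

Because purification nucleotide can set the phenotype, and a short ATP incubation does not reset it, it belongs in the design. Grow two independent cultures for each of the seven proteins and halve each before lysis. Process one half without nucleotide and the other with 1 mM ADP throughout, including size exclusion. That makes 28. Match the final ADP concentration across wells, measure rates without partner and with saturating partner, and rank the variants against wild type separately within each condition.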